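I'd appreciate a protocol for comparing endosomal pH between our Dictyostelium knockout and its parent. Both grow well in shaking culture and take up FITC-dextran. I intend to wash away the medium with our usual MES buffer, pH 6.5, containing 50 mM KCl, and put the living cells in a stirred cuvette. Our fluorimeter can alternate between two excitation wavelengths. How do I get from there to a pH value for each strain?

The usual approach is to keep your ordinary saline buffer and convert a fluorescence ratio to pH. Its possible flaw appears when Dictyostelium vesicles are isolated: direct exposure to more than about 25 mM monovalent ions can cause clumping and loss of acidity that ATP may not reverse. Such preparations call for low-salt HEPES/Tris with about 210 mM sucrose, although experience differs among labs and anyone isolating vesicles should test it.

You are reading living cells. Their endosomes remain in cytosol, with ATP supplying their pumps, and are never isolated into your buffer. Keep it and proceed as usual.

1. Grow both strains to similar densities in exponential phase. Feed them 2 mg/ml FITC-dextran for two hours, shielded from light, and keep unlabelled cells as blanks.
2. Pellet gently, at about 500×g for three minutes, and wash twice in your cold buffer to remove external dye.
3. Resuspend at equal densities in buffer at growth temperature. Allow each sample the same few minutes to warm, then read promptly, since cells gradually release dextran.
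4. Record emission at 518 nm with excitation at 494 and 450 nm. Subtract the matching blank at each wavelength, then divide the 494 nm signal by the 450 nm signal.
5. Spin down an aliquot and read the supernatant. If external dye contributes appreciably, subtract its signals and recalculate the ratio.
6. Measure FITC-dextran standards from pH 4.5 to 7.5 with identical settings, and interpolate your ratios. Treat values below about pH 5 cautiously, because fluorescein responds weakly there.
7. Add a weak base, such as 20 mM ammonium chloride at pH 7.5, to a spare sample. A rising ratio supports the dye being in acidic compartments.
8. Repeat with independent cultures on different days, and compare strains using cultures as replicates. Report each value as an average over the labelled compartments.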